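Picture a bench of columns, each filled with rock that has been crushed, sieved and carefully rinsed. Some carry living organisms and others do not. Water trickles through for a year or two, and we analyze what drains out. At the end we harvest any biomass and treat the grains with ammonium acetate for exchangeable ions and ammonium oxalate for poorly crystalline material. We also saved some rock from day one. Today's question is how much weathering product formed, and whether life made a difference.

You will be tempted to treat the day-one rock as a blank. But a blank has to stay constant, and this one shrinks. Newly broken rock gives up elements readily to both reagents, and months of leaching dull that response. We suspect fines and damaged surfaces, although that has not been tested directly. So final minus initial equals what formed minus the extractability that was lost. The answer can fall below zero, particularly with basalt, and rinsing beforehand will not save you.

Here is what you do. First, extract the saved and weathered grains in exactly the same way. Subtract the reagent blank molarity from the extract molarity, multiply by extract volume, and scale by column dry mass over subsample dry mass. You now have moles per column.

Second, show both values, and name them for the operation: acetate-extractable and oxalate-extractable. Their difference is a net change in extractability. A minus sign does not rule out precipitation.

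Third, and this matters most, judge the organisms against replicated control columns leached just as long. Those controls have also been losing their initial reactivity. What you obtain is a relative effect, and you should say so.

Fourth, account for release separately. Leachate export, less inputs, plus biomass uptake gives you a minimum. Never add a negative extraction difference to it, or you will cancel real dissolution.

Fifth, plot the leachate through time and look for an early flush, consistent with very reactive material disappearing. Would grains collected after it make a better baseline? Perhaps, but the idea is untested, and you would overlook the earliest precipitates.

Finally, before claiming new phases, examine the grain surfaces and check extract element ratios against the parent minerals and glass. Supersaturation alone will not do. Lacking such evidence, write that secondary formation is unresolved, with the final pools as upper limits on the secondary material these reagents can recover.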